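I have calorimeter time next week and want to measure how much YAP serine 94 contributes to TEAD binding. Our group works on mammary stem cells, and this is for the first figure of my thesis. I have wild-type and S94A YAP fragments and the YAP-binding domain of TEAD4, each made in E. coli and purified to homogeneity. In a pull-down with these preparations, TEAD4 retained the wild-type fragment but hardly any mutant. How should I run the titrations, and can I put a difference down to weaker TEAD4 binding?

Yes, you can. Attribution becomes difficult when S94A is used in cells, where it also weakens association with SRF. A lost phenotype could then belong to either partner, and you would have to deplete TEAD in the presence of wild-type YAP. Your calorimeter will hold only two purified proteins, so the ordinary comparison of mutant and wild type answers the question.

1. Dialyse all three proteins against the same batch of buffer, since mismatched buffers produce heat of their own.
2. Remove aggregates and measure concentrations carefully. Errors here carry into the fitted affinity and stoichiometry.
3. Start with about 10 to 20 micromolar TEAD4 in the cell and ten times that concentration of YAP fragment in the syringe. Run both variants at 25 °C with the same injection schedule and TEAD4 batch.
4. Titrate each fragment into buffer alone and subtract the heat of dilution.
5. Fit a single-site model. Wild-type stoichiometry should be close to one. If it is not, recheck the concentrations and protein quality.
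6. If the mutant curve is shallow, raise the concentrations as solubility permits. If it is flat, try another temperature, because binding can occur with little heat. Report a lower bound on the dissociation constant, Kd, if that is all the data support.
7. Run each titration about three times, preferably including independent preparations.
8. Report both Kd values with their uncertainty. Calculate the energetic cost as ΔΔG = RT ln(Kd of S94A / Kd of wild type), where R is the gas constant and T is in kelvin. At 25 °C, each tenfold loss of affinity costs about 1.4 kcal/mol.

A higher mutant Kd shows that the substitution weakens direct binding between these fragments. State that plainly in your legend. Which cellular responses require TEAD is a separate question, and this figure does not depend on it.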